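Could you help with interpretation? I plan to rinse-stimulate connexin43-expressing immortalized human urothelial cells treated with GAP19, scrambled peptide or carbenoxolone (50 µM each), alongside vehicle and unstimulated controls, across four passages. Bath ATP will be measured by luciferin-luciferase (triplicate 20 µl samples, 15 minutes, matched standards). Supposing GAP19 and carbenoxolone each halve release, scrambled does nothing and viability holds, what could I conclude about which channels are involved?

Cytosolic ATP can reach the bath through connexin hemichannels, pannexin channels, vesicles or damaged membranes. It can also pass to neighbouring cells through gap junctions, which raises the question of whether GAP19 acts there instead. Junctional block would have to remove enough spread of the stimulus to halve release. However, GAP19 disrupts an interaction between the cytoplasmic loop and tail of connexin43 that hemichannels need for opening, and it largely spares junctional coupling during short exposures. Junctions also do not open into the bath, and a rinse stimulates cells across the monolayer directly, so this explanation is unlikely.

Once outside, some ATP is hydrolysed by ectonucleotidases and some remains near the cells, so each aliquot reports net accumulation. With consistent timing and sampling, these losses should be similar proportions in every group. Rupture of a few cells could add ATP without noticeably lowering viability, but that would add a drug-insensitive background and would not readily create selective inhibition.

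Finally, the sampled ATP is converted to light. An inhibitor would have to suppress luciferase by about half to mimic the result. Standards matched to the treatment solutions account for this, and an inactive scrambled peptide argues against nonspecific peptide interference.

The supported conclusion is that connexin43 hemichannels contribute substantially to rinse-evoked ATP release, with roughly half of the response above the unstimulated baseline depending on them. GAP19 supplies the specificity, while carbenoxolone, which also blocks pannexin 1 and gap junctions, corroborates it. Their equal effects fit a shared target but do not exclude pannexins. The remaining half cannot be assigned, since it could reflect incomplete block at 50 µM or another release route. Combining the two inhibitors would help show whether they remove the same component.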